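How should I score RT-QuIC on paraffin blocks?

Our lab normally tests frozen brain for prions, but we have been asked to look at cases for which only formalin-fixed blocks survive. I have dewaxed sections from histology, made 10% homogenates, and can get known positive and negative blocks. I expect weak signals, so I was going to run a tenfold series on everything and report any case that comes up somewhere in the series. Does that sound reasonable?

That rule invites false positives. With dewaxed tissue, the trouble at 10⁻² and 10⁻³ is less inhibition than signal from negatives. Some labs see this and others don't, for unsettled reasons, so check dozens of your own matched negatives. A handful could miss it.

First ask how histology cut those sections. Every block needs one unused blade for defacing and another for sampling. Otherwise, get them recut. Rerunning may clear a random reaction, but microtome carry-over can return even in fresh homogenate.

Then run your known blocks, weak positives included, from 10⁻² through 10⁻⁸. Cleanly recut and retest any reacting negative before diluting the problem away, which costs sensitivity. Now pick one dilution for all calls, wherever separation is clearest. Try 10⁻⁴ tissue first, meaning your homogenates diluted 1:1,000.

Score each sample as its mean peak fluorescence across four wells. Require two or more rising wells and a score above the negatives' mean plus five standard deviations. If just one rises, add four wells, assess all eight, and recut. Reactions confined to concentrated loadings need another test, such as immunohistochemistry. Check the finished rule on separate known samples.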